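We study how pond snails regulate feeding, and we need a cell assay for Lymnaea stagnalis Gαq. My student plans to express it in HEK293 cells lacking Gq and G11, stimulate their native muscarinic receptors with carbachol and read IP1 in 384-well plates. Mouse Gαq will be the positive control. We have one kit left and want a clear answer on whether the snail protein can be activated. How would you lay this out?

Include the folding chaperone RIC-8A and extra M3 receptor together from the first transfection. Nematode Gαq can give nothing where mouse Gαq works, and neither addition need help on its own. If your snail protein behaves likewise, trying them separately would lead you to reject both.

1. For 2.8 million cells in a 10 cm dish, combine 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine.
2. In parallel, omit RIC-8A, M3 or both, balancing DNA with vector. Pair every mixture with one lacking Gαq. Keep the mouse control, though it validates only the assay.
3. At 48 hours, expose 50,000 cells per well to carbachol, up to 100 µM, for 40 minutes at 37 °C in LiCl buffer.
4. Subtract unstimulated IP1. Require a dose-dependent rise above the paired control in three separate transfections.

The joint requirement rests on one nematode protein and one receptor, and findings elsewhere are mixed. Let this pilot establish what the snail protein needs.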